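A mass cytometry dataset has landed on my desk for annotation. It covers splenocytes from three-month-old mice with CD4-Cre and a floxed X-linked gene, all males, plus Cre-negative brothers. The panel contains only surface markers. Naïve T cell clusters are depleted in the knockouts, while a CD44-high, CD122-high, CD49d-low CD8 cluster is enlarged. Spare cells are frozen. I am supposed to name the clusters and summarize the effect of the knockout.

Clusters like this can form when mutant T cells fail and rare cells that Cre skipped proliferate to replace them, picking up memory markers along the way. The cytometer files them under "knockout" because of the mouse they came from. My cluster looks like virtual memory, but no marker in this panel tells me whether it has lost the gene.

The measured cells were vaporized, so I need the frozen ones. I'll have naïve, CD62L+CD44+ and CD62L−CD44+ cells sorted for PCR of the floxed and deleted alleles. That includes the CD4 lineage, since a normal-sized cluster may also have been replaced.

Two bands will call for qPCR of the floxed exon, referenced to an unaffected locus and the brothers' cells. These males have one copy, so r = 2^(−ΔΔCt) directly gives the undeleted cell fraction to subtract.

Meanwhile, I'll label clusters by markers alone. If the gene is retained, my summary will describe mutants failing to persist or compete, with no claim that they become memory cells. Only if it is deleted will I consider differentiation or expansion of the mutants themselves.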